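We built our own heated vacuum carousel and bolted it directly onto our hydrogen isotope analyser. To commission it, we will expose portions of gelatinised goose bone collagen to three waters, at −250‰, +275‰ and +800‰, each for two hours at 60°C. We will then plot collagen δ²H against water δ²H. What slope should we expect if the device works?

Take your benchmark from matching online methods, which suggest a slope near 0.06. Your extreme waters should separate the collagen by about 60–65‰. Divide the slope by your stated fractionation factor α to get the exchangeable fraction, expecting roughly 5–10%.

A target based on the traditional 17–25%, even discounted for gentle heating, could make you reject a working carousel. Those mainly offline estimates may be inflated by re-adsorbed water.

Reports from different labs are mixed, so verify your slope in repeat runs with keratin standards and caffeine, whose slope should be zero.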